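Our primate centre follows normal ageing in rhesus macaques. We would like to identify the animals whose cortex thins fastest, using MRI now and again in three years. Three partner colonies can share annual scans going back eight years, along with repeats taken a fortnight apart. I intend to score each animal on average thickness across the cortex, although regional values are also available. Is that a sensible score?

First estimate how much animals truly differ in thinning, separately from scan error, for both the average and every region. Averaging suppresses both quantities. In healthy adult humans the reductions roughly balance, leaving the average about as reliable as an ordinary region or slightly better. That balance may differ in macaques, so check it in your archives.

Use one longitudinal pipeline throughout. Select comparable animals with at least four scans covering more than four years, adjust for curved age trends, sex and scanner, and fit slopes in percent per year. Call their variance S. Call half the variance of the fortnightly percentage differences E.

For two scans three years apart, reliability is S/(S + E/4.5), provided thinning is linear and visit errors are independent. Picking the smallest E alone would ignore any loss of S.

Swap the colonies supplying S and E, and trust only advantages that persist. If all the scores are weak, extend the interval before labelling any animal a fast thinner.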